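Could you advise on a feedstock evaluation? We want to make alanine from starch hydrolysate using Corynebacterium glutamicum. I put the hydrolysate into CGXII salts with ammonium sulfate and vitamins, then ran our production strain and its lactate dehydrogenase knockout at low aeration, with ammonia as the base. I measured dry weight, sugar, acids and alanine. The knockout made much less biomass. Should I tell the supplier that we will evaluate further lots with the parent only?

Keep both for now, because your recipe lacks urea. In glucose CGXII under these conditions, that omission can cost a Δldh strain about half its growth, which is easily mistaken for an unavoidable redox defect. The cause is unsettled: lower acid output calls in less ammonia, while urea provides both nitrogen and CO2.

Start by dividing alanine titre by dry weight at a shared sampling time. If the knockout leads and its absolute titre is useful, it deserves a rescue attempt.

Using one hydrolysate lot, grow replicates of each strain with either no urea or 5 g/L, added through a sterile filter. Retain the ammonium sulfate, match stirring, airflow and volume, and connect acid in case pH climbs early. Follow base consumption, residual ammonium and by-products.

If growth and sugar uptake recover, compare both strains in supplemented fed-batch and decide on titre, yield and volumetric productivity. The evidence comes from a different product in one strain background, so these controls must establish whether it carries over. Try several oxygen supplies for alanine as well.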